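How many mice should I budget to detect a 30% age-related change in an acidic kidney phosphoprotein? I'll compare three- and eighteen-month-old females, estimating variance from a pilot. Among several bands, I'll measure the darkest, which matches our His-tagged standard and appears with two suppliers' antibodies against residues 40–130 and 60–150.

Your calculation rests on two identifications with much of their input in common, and such evidence can fail as a block. Several signs of a weak yeast wall, for example, can all stem from retained glycerol. Here, a protein resembling residues 60–130 could satisfy both antibodies, and you would size the study on a stranger's variance.

Settle identity before numbers. Overlapping antibodies can probably share a dark off-target, and a tag can slow your standard enough to match it, leaving the real band paler and lower. Add an antibody against an unrelated region and an untagged standard. Test every candidate in equal loads of parental and verified knockdown kidney cells. Then calculate group size from the pilot variance of the band that declines with all three antibodies and migrates consistently with untagged protein.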